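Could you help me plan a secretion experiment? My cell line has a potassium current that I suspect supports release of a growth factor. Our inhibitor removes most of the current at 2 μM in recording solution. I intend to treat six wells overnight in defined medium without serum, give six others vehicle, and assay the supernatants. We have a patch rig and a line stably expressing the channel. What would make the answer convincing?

Most people carry the recording dose straight into culture, but that risks a false negative. An inhibitor can lose much of its activity after minutes in medium, serum or no serum.

Start at the rig. Make 2, 6, 20 and 60 μM solutions, solubility permitting, in each of three ways: fresh in saline, incubated in your medium for 15 minutes, and incubated with cells overnight. Voltage-clamp the expressing line, include drug-free medium, and compute percentage block as 100 × (1 − current with inhibitor / current without it).

Let the overnight samples set your doses. This loss is sparsely documented, so 2 μM may prove sufficient. If it doesn't, extend the secretion series until block remains strong, and check that secretion follows it.

At the highest dose, secretion should be unaffected in a line carrying related channels but lacking yours. Add a second inhibitor, correct for cell number, and assay another secreted product.

Without verified strong block in your medium, unchanged secretion leaves your question open, however many wells you run.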